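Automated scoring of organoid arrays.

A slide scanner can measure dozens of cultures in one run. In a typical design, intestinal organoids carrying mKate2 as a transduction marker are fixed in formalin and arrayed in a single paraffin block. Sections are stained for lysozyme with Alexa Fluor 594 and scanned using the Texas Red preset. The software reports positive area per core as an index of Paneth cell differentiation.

Each scanned pixel sums all light passing the filter. Since mKate2 can retain native fluorescence through fixation, embedding and dewaxing, expect transduced cells to register alongside lysozyme and enlarge its apparent area. Scores may then largely reflect transduction.

Scan a dewaxed, DAPI-only array first, including matched untransduced cores, at one exposure. This tests survival locally, as the supporting evidence is qualitative and from mouse airway. Unless the red channel proves empty, label lysozyme with Alexa Fluor 647, and accept scores only when unstained reporter cores yield almost no area there.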